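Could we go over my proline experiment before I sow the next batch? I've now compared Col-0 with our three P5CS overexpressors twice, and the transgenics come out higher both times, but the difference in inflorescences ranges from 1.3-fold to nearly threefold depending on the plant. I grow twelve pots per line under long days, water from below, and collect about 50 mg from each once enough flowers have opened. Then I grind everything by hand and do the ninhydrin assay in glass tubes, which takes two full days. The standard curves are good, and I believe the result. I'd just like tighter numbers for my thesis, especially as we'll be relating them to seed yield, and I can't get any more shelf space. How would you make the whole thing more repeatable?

I'd tighten the sampling first. Proline varies considerably with floral stage and water status, and your good standard curves make the colour reaction a less likely culprit.

1. Collect the same material, such as unopened bud clusters from the main stem, five days after each plant's first flower opens. Exclude open flowers and siliques, and scale the extraction down to 15 to 20 mg.
2. Harvest within the same hour of the light period, a day after watering to a consistent pot weight. Weigh quickly and freeze in liquid nitrogen.
3. Keep twelve pots per line, with one plant each, and randomise all genotypes within every tray.
4. Check on selection plates that the seed stocks are homozygous. If one line remains erratic, measure transgene expression in its high and low plants to look for silencing.
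5. Borrow a bead mill if possible, run the reaction in screw-cap microtubes and include a pooled extract in every batch. Assay some extracts twice; disagreement above about 10% points to handling.

Analyse each line separately with tray as a block, since independent insertions can really differ. Removing the main apex alters seed yield, so use six plants per line for proline and leave six intact for seed, then compare line means across sowings.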